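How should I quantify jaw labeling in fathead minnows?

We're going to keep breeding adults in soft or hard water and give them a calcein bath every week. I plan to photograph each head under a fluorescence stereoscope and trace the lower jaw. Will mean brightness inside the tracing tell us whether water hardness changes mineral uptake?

Best answer: Check the skin first. Fatheads grow breeding tubercles, and calcein can stain such structures. In adult zebrafish, their caps glow, can go dark overnight, and stain again 7–14 days later, which could pass for changing mineralization.

Image a few stained minnows per group from below and sideways. If nothing superficial glows, repeat in two weeks. If patches do glow, compare values with and without them. Where that matters, try mapping tubercles in reflected light and fluorescence, and measure one region that stays clear of them and their glow in every group and session.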